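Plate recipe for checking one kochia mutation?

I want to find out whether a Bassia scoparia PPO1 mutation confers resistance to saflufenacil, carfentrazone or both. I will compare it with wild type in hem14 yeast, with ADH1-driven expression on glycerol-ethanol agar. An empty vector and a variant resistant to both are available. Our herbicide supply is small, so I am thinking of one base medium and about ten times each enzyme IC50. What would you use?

Best answer: Put saflufenacil in pH 3 agar and carfentrazone in pH 6 agar, and set the doses with your controls. Each inhibits this yeast less at the other's pH, so one base medium handicaps one of them.

Enzyme IC50s are a poor guide to plate doses. Wild type is almost fully stopped by 500 µM saflufenacil and 100 µM carfentrazone on those media, which is hundreds of times the IC50s, while resistant strains thrive.

To see whether you can economize, pour small plates with 0, 5, 20, 100 and 500 µM mixed in, keeping DMSO constant. Spot your three controls. At zero, everything except the empty vector should grow.

If a low dose stops wild type and spares the resistant variant, use the lowest that does. If wild type breaks through the low doses, spend the compound on the full 500 and 100 µM. If nothing in the series stops it, your mutant's growth would prove nothing, so test that herbicide on purified enzyme or plants.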